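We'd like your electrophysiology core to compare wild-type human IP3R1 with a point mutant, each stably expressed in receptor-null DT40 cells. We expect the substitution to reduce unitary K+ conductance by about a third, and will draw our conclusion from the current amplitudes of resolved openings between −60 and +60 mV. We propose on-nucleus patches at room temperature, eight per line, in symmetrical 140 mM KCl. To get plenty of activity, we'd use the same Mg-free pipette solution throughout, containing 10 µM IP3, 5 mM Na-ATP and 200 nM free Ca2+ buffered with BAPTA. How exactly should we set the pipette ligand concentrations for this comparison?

Your conclusion rests on the current through an open channel, so the first thing I ask is whether these ligands could alter that current or obscure its measurement. IP3, Ca2+ and ATP mainly govern how often and how long the receptor opens. At 10 µM, IP3 should be saturating, while 200 nM Ca2+ with millimolar ATP supports activity well short of Ca2+ inhibition. A mutant with somewhat different gating would give you a different number of events without changing their resolved height.

Divalent ions can reduce K+ current through this pore, but you have omitted Mg2+, and 200 nM Ca2+ is far too little to compete with 140 mM K+. ATP binds Ca2+, although BAPTA will hold the free level provided ATP is included in the buffer calculation. The ATP salt also brings roughly 10 to 20 mM permeant Na+, which could shift the reversal potential by a few millivolts. That is common to both lines and should barely affect the ratio of their slopes between −60 and +60 mV.

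Could plenty of activity become too much? Overlapping openings can complicate dwell times, but DT40 nuclear patches usually contain few channels, and individual steps remain measurable. Brief openings could be clipped by filtering, but you are already restricting the analysis to resolved ones. With a channel this large, a one-third reduction means picoamperes at the ends of your voltage range, so eight successful patches per line should be ample.

I'm confident there is no reason to change your recipe. Use 10 µM IP3, 5 mM Na-ATP and 200 nM free Ca2+ buffered with BAPTA, without Mg2+, identically for both lines.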